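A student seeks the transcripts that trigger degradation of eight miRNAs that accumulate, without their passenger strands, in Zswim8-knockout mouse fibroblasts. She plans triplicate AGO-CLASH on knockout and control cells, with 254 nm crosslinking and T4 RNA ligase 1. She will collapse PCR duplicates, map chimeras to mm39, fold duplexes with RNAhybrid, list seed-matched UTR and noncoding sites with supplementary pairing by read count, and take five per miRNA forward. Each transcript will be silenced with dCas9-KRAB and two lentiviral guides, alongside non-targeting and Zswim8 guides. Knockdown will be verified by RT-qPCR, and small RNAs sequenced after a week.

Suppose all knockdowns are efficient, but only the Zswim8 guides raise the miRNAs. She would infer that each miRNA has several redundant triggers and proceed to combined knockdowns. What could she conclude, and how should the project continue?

Accumulation of mature miRNAs without their passenger strands points to altered turnover, since increased transcription should raise both. The response to Zswim8 guides also shows that the pathway operates in the silenced cells and that a week allows detectable accumulation. Efficient knockdown makes failed silencing an unlikely general explanation. The question is therefore whether the real triggers ever reached the list being tested.

A trigger site must be crosslinked, ligated to its miRNA, sequenced, mapped and retained by the filters. Crosslinking and ligation are biased, so some sites could be lost, although the knockout helps by preserving complexes that would otherwise be destroyed. Collapsing duplicates limits amplification bias, and genomic mapping should retain most sites. The annotation filter, however, discards every site in a coding sequence. Ribosomes tend to displace Argonaute there, but degradation depends on the pairing geometry recognised by ZSWIM8, which does not inherently require an untranslated location. A coding trigger could be present in her reads and never be considered.

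Ranking creates another loss. Read counts favour abundant transcripts and readily ligated sites, and ordinary targets often have some supplementary pairing. A scarcer trigger, acting repeatedly through extensive pairing to the miRNA's 3′ end, could easily fall below fifth place. Findings on how well read counts identify triggers do, however, vary between laboratories.

Redundancy remains possible, particularly if each trigger alone can sustain nearly maximal degradation. However, triggers sharing the work would often give partial increases when removed individually. No response for any of eight miRNAs is more simply explained by a shared selection problem, which combined knockdowns of the same candidates would inherit.

She could conclude only that no tested transcript is individually necessary at the depletion achieved. The risk of omitted triggers is high, although their location remains uncertain. Before attempting combinations, she should make two changes to the existing analysis: include coding sites, and rank by extensive 3′ pairing together with knockout enrichment relative to miRNA abundance. The new candidates can then enter her individual knockdown assay.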